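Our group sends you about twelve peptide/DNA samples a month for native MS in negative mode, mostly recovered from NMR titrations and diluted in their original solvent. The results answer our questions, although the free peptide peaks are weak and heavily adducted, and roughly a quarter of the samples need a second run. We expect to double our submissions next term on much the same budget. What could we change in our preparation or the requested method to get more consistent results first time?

The most useful change is to exchange the samples into ammonium acetate in ordinary water instead of diluting them in their NMR solvent. That solvent carries along any sodium, potassium and phosphate, the likeliest cause of the adducts and reruns. Any D₂O also shifts masses and can broaden peaks through partial exchange. In negative mode it can weaken peptide signals even after desalting, apparently by increasing sodium adduction. Expect this to matter more for samples made mostly in D₂O than for those with 5 to 10% for the lock, and check whether they account for your reruns.

Take 20 to 50 µL before dilution, exchange it into 100 to 150 mM ammonium acetate near pH 7, and submit it at about 10 µM DNA in low-binding polypropylene. Two passes through spin desalting columns work for larger species, but the usual 6 to 7 kDa columns remove small free peptides. For those, use overnight microdialysis with a cutoff well below the peptide's mass, and check recovery once. If your samples are near millimolar in low-salt buffer, simply diluting 50 to 100 times in ammonium acetate may be enough and costs almost nothing. Potassium-dependent quadruplexes are an exception, and usually do better in 100 mM trimethylammonium acetate with up to 1 mM KCl.

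On the request, ask for a short positive-mode acquisition alongside the negative one, from the same loading. DNA-binding peptides are usually cationic and show up much better that way, while negative mode still covers the DNA and complex. Ask for 1 to 2 µm tips too, as they reduce adduction. Include the expected masses, isotope labels, concentrations, original buffer and D₂O percentage. Free peptide will still be weak when most of it is bound, so judge binding from the free and bound DNA peaks.

Before next term, split three or four samples, including one that needed a rerun, and compare your current preparation with ammonium acetate dilution and full exchange. Adopt the cheapest that gives clean spectra and the same stoichiometry. Eliminating reruns would only bring next term's 30 or so monthly runs down to 24, against 15 now, so also submit in batches and send only the titration points you need.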